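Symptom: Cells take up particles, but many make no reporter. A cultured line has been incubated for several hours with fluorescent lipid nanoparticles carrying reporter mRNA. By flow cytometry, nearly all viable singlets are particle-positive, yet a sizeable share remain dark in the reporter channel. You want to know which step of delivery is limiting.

Back-gate the dark cells onto forward and side scatter beside an untreated sample. Within hours, these particles can create damaged cells with low forward scatter, near-normal uptake and almost no expression. An amine-reactive viability dye such as eFluor 450 may miss about half, although evidence for this is narrow. Check your own treated cells, unfixed, with propidium iodide and Annexin V in calcium-containing buffer. Report low-scatter, stain-positive cells separately as damaged. Consider delayed expression or failed endosomal escape only for stain-negative cells in the main population.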